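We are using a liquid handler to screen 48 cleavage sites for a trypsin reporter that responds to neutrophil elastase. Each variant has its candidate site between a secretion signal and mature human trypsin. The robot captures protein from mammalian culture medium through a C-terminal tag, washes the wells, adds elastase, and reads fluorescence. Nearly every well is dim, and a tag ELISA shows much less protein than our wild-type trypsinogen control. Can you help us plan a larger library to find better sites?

Fix the shared backbone before expanding the library. Every variant lacks trypsinogen's acidic propeptide, and that omission can depress secretion while leaving only a fraction of the activity after cleavage. More sites would inherit the same handicap. Dividing by the ELISA signal cannot correct it, because the tag also counts protein that cannot be activated.

Reclone a handful of candidates, including dim ones, as secretion signal, complete native propeptide, candidate site, mature trypsin, and tag. Elastase must cut immediately before the first mature residue.

Put old and new versions on one plate, and score protein recovery and activity per unit mass separately. This pilot matters because the design has little evidence across different sites. If it helps, transfer the whole library and rank it afresh.

Choose the incubation from time courses with and without elastase, then compare finalists by activated Vmax over untreated Vmax. Verify their processing by immunoblot and N-terminal sequencing. Finally, counterscreen against other proteases in your intended samples, and rule out any samples containing enterokinase.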